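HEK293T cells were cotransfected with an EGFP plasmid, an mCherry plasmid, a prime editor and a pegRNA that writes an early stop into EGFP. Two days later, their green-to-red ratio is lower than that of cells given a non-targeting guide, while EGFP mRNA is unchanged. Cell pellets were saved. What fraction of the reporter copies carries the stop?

Let N be the non-targeting ratio. A targeted nickase can lower protein by a fraction b without editing or changing mRNA. Transfecting the same pegRNA with Cas9 H840A lacking reverse transcriptase therefore gives K = N(1 − b).

Editing silences a further fraction e, so P ≈ N(1 − b)(1 − e).

Hence 1 − P/N ≈ e + b(1 − e), which overstates editing, whereas 1 − P/K ≈ e.

This unvalidated approximation assumes multiplying effects, equal background from both enzymes and dark edited copies. Measure K in a matched repeat, but take efficiency from amplicon sequencing, dividing exact-edit reads by all aligned reads.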